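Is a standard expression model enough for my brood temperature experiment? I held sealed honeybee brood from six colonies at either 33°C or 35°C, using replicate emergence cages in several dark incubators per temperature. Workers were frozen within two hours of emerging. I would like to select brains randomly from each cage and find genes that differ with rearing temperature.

Yes, go ahead. Extra classification matters when adults have lived together for days, because by about day 8 some are forager-like while others remain nurse-like, and an uneven mix can distort brain comparisons. Yours were frozen within two hours of emergence, before that division could develop, so there is no need to sort them by cuticular hydrocarbons. Select randomly, spread both temperatures across library batches, and fit expression against temperature and batch, accounting for colony, incubator and cage. Then control the false discovery rate as usual.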